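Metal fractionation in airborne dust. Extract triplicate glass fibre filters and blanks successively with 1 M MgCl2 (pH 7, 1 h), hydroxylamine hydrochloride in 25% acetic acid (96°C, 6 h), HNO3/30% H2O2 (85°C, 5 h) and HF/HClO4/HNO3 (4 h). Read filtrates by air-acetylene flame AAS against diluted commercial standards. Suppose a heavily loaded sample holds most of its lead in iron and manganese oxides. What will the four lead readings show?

I recognise this as a shortened Tessier extraction, developed for roughly gram quantities of sediment. It relies on having enough metal to measure and on the reagents reaching and dissolving the intended phases, so I need to check those for dust on a filter.

Quantity is my first concern, because flame AAS detects lead only down to roughly 0.1 mg/l. But even 50 µg in 25 ml gives 2 mg/l, which is plausible for a heavily loaded filter. The minor fractions may approach the detection limit, but the main one should be clear.

Next I wonder about access. Airborne dust can contain water-repellent soot and resistant crystalline oxides, which could delay some lead until later steps. Still, the particles are fine and spread through a porous filter, and six hours in hot, acidic hydroxylamine should release most oxide-associated lead while limiting readsorption. Most would have to be locked inside refractory grains to change the ranking, and nothing here suggests that.

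Finally, concentrated MgCl2 can give background absorption, and HF dissolves the filter along with its impurities. The blanks account for those additions, and the remaining mismatch with simple standards might cause errors of roughly tens of percent, too little to hide a dominant fraction.

After blank and volume correction, I expect the second, hydroxylamine reading to be clearly the largest, with smaller amounts in the MgCl2, peroxide and HF extracts. With no separate acetate step, that second reading will also include any carbonate-bound lead.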